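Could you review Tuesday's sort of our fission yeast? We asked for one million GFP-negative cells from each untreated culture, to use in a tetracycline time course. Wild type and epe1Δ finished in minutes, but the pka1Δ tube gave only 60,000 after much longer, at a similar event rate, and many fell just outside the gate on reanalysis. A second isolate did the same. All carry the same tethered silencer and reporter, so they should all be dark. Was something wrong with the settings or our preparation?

Probably neither was at fault. My best bet is that most pka1Δ cells were brighter than your gate, so you collected the dim tail of the population. That explains both the low yield and the cells drifting just outside on reanalysis. Two isolates agreeing points to the genotype. Reduced glucose signalling, as in git3Δ or low glucose, lowers Epe1 yet can weaken silencing by tethered Clr4 before any tetracycline, for unknown reasons. Pka1 acts in that pathway, so pka1Δ probably shares the defect.

Overlay Tuesday's presort histograms and check the percentage passing each gate, then consider these causes:

1. Silencing is most likely weaker in pka1Δ. It would be brighter than pka1Δ lacking GFP, and RT-qPCR would show more reporter transcript than in silenced wild type. Try longer growth without tetracycline and check silencer expression, though the defect may persist.
2. Its autofluorescence may be higher. If pka1Δ lacking GFP is equally shifted, use that control to set its gate.
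3. The scatter gate may be excluding cells, as pka1Δ cells are short. Redraw it if needed, though this alone wouldn't explain a GFP shift.

Before rebooking, run both isolates in log phase beside silenced wild type, the GFP-free control and a tetracycline-treated culture. If silencing really is partial, don't just sort for longer, because the dim tail may drift back up without any release and mimic poor memory. Report an initial silencing defect and leave inheritance unresolved, since normalising to time zero won't make the starting states equivalent. If there is a distinct dark population, sort it and split the cells with and without tetracycline, limiting your conclusions to that subset. For flow alone, 60,000 cells is enough to start, but checking their H3K9 methylation by ChIP will take more.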